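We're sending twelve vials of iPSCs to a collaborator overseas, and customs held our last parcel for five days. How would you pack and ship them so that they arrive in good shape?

Use a liquid nitrogen dry shipper rated for at least 14 days, with a specialist courier who handles customs clearance. Send two batches of six, the second after the first thaws successfully, and keep backups at home.

- Charge the shipper for 24 hours, pour off free liquid, verify its weight and add a temperature logger. Mark it to stay upright, since tipping shortens the hold time.
- Have the recipient's broker approve the invoice, permits and classification (usually exempt human specimen or UN3373) beforehand.
- Ship on a Monday, avoiding holidays, with the transfer agreement, mycoplasma results and thawing protocol.
- Have the vials moved straight into nitrogen storage on arrival.

If that costs too much, about 20 kg of dry ice in a thick, vented box labeled UN1845 works, provided the courier guarantees replenishment during customs holds.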